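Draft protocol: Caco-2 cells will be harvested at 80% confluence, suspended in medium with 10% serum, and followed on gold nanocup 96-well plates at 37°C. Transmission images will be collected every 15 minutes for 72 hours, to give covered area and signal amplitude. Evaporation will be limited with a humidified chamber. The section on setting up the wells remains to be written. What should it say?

Comments: The missing section governs how the sample meets a sensor with a very short reach. Such sensors miss whatever sits beyond that reach, so weak adhesion costs signal, as does a thin scattering of material. If you default to bare gold and light seeding, cells may be too rounded and too few to read well, and you would underestimate coverage.

Serum alone may not get the best from Caco-2. Polyethyleneimine (PEI) can give firmer attachment and a stronger response than bare gold, poly-L-lysine or collagen IV. Since findings vary among laboratories, begin with a check.

1. Pilot those four surfaces, with several PEI concentrations and cell numbers. Adjust the amounts below if needed.
2. Incubate wells and blanks with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C.
3. Wash twice with sterile water, because unbound PEI harms cells.
4. Equilibrate in warm medium and record the cell-free baseline.
5. Replace it with 100 µL containing 20,000 cells, since 10,000 or fewer tends to read sparsely.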